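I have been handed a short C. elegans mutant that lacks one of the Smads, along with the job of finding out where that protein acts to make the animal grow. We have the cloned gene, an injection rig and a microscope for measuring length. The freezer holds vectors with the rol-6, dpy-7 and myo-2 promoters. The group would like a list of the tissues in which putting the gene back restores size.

What would a negative result mean with these vectors? Very little, because rol-6 and dpy-7 can work in the hypodermis and still give no Smad rescue. Their cycling with the molts might explain this, though that is untested. I'll get elt-3 as my first hypodermal driver and expect partial rescue.

I should confirm that our allele is null, since missense protein could interfere. Then I'll test my cassette under its native promoter to see what is attainable.

I also can't cross off a tissue after one construct fails, because it may add substantial length alongside pharyngeal expression. I'll inject the myo-2 and marg-1 constructs together, with and without the hypodermal one.

I need several lines per mix, picked as fluorescent larvae so that I don't select for size. I'll measure 96 hours after egg laying at 20°C and again around 120 hours, since rescued worms mature sooner. Each line's gain is 100 × (transgenic mean / non-transgenic sibling mean − 1).

Labs have had mixed results with these promoters, so I'll run dpy-7 beside elt-3 using the same cassette and allele.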